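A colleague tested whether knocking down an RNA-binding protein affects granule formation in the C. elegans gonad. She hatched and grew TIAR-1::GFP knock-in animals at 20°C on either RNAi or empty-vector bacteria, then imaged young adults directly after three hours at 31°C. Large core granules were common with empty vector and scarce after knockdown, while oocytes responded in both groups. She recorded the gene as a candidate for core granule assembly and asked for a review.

Both groups were reared at 20°C, and that makes her comparison interpretable. Had they developed at 24°C, the warmth alone could have suppressed large core granules and left the oocyte response intact. That cause is absent here, as the strong empty-vector response confirms, so her reading stands and her culture conditions need no change.

She should proceed with routine validation by repeating the experiment with blinded scoring, checking knockdown efficiency and gonad morphology, and confirming the phenotype with a mutant or a non-overlapping RNAi clone.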